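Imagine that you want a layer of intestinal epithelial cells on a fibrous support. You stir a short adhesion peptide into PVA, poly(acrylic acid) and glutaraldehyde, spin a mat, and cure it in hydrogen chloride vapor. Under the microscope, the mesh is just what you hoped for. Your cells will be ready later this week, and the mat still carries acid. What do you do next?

Most of you would reach for water or medium. Do that, and the fibers survive while the peptide seeps away, so your cells fare no better than on bare PVA. Instead, lower the dry mat straight into one molar sodium hydroxide, carefully, since it is corrosive. Leave it for twelve hours at room temperature, then wash with medium until the pH stays where fresh medium sits. Now the peptide stays, with no separate coupling reaction. We don't know why, or whether it lasts for weeks, though a fluorescent peptide lets you check. Remember that base comes before any wash.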